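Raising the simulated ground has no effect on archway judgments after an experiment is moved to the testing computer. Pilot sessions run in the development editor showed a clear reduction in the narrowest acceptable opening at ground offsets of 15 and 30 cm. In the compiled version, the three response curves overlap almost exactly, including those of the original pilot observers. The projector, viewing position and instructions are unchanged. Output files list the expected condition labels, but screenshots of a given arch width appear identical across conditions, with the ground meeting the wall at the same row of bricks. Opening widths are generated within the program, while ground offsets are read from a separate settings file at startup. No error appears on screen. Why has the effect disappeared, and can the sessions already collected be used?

Most likely the compiled program isn't loading the settings file and is silently using a default offset. Widths still vary because they are generated internally, and the labels only record what was requested. The identical screenshots show that the problem is in the stimulus, since raised ground should meet the wall at a higher row of bricks.

There are three causes worth checking, in this order:

- The file is missing or the path is wrong. Builds often omit loose files or resolve relative paths differently. Copy it to an explicit location (in Unity, use StreamingAssets and Application.streamingAssetsPath).
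- The file is found but misread. A computer using decimal commas may reject 0.15 and leave zero. Parse numbers with a fixed, invariant locale.
- The values load but the ground doesn't move. In Unity, static batching can freeze the visible mesh, so untick Static and rebuild.

To separate these, log the full file path, raw text and parsed offsets on the testing computer, and check the player log for hidden errors. No text means a loading failure, correct text with zero offsets means parsing, and correct offsets point to the ground object. If time is short, hard-code the three values and rebuild.

The collected sessions cannot test the ground effect and shouldn't be reported as a null result, because observers never received the manipulation. Once you confirm which height was displayed by comparing against editor screenshots, you can pool the conditions to estimate thresholds at that height, assess reliability and refine your range of widths. Keep the faulty build, document the exclusion and rerun all three conditions together. Returning observers are reasonable if they haven't been debriefed, but note their extra practice.

Before restarting, confirm that screenshots from the testing computer show the ground at 0, 15 and 30 cm. Make the program stop if settings fail to load, and save the actual ground and camera heights on every trial.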